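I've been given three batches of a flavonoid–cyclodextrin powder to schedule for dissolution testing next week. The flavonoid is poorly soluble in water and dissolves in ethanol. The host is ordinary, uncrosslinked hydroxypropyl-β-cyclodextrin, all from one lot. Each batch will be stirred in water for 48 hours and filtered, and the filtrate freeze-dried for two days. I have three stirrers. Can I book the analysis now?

The timetable depends on a preparation in which the liquid dissolves very little guest unaided. That can leave an insoluble host underfilled, probably because only dissolved molecules penetrate it. Crosslinked cyclodextrin nanosponges can consequently load much better from ethanol, and keeping just the aqueous liquid loses their settled particles. If I had one of those, I'd need time for a solvent screen.

My cyclodextrin is uncrosslinked, though, and dissolves. There is no solid network to penetrate, and the complex forms in solution, where water promotes binding. It then passes through the filter into the fraction I keep, so the standard aqueous method is right. I'll start three independent batches on Monday, filter and freeze-dry on Wednesday, collect on Friday, and book the analysis for the following Monday.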